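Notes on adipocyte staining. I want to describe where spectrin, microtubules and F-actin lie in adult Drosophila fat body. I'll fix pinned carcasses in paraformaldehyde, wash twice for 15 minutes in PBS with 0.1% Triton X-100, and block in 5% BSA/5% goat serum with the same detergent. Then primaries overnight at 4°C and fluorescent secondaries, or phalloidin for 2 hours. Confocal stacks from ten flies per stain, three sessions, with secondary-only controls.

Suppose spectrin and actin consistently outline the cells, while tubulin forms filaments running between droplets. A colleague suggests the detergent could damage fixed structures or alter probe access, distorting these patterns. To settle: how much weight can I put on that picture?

Triton does extract lipid, so your colleague's concern has a basis, but the order of steps matters. Paraformaldehyde has already crosslinked the cytoskeleton before the detergent arrives, and 0.1% is a mild treatment for fixed tissue. It may remove some soluble protein and alter droplet surfaces or let droplets merge, which would affect droplet measurements and the exact path of nearby filaments. To overturn your picture, it would have to create continuous cortices and filaments, whereas damage would more likely give gaps, fragments or weak staining.

Access is the other possibility, since antibodies that reached only the surface could produce a false outline. Here, though, the tissue is thin, detergent remains present during blocking, and the primaries have all night. Tubulin staining between droplets shows that antibodies reach the interior. Phalloidin is much smaller and independently gives the peripheral pattern expected for actin alongside spectrin. Some fading deep in a stack would be unsurprising and would not change that reading.

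Among the remaining steps, chilling before fixation could depolymerise microtubules, but your 4°C incubation comes afterwards, and visible filaments show that a network survived. Pinning may distort cells locally, so image away from the pins. BSA can bind lipids and serum can contribute background, but neither should build these structures, and your secondary-only controls cover nonspecific secondary binding and autofluorescence.

You can put good weight on this as a qualitative description: spectrin and F-actin are enriched at the cortex, and microtubules run through the cytoplasm between droplets. I would keep the protocol. Just avoid claiming that finer internal actin or labile microtubules are absent, or that filaments attach to droplets simply because they pass close by.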